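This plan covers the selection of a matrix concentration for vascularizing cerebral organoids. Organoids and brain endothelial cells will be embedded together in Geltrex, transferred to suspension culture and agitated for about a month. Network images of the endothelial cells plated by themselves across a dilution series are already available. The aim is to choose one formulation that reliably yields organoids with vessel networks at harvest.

Start at 80% Geltrex and judge it on shaken organoids, even if it supports almost no connections in the plate images. The droplet is a temporary carrier that releases cells onto the growing tissue as it degrades, and networks form there. Following the plate optimum risks losing droplets, which break readily even at 60%.

Because supporting evidence is limited, we will compare neighboring concentrations at 2,000 cells per µL, scoring droplet survival and CD31 networks on the organoids. We will dilute only if those networks are inadequate and softer droplets withstand transfer and shaking.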